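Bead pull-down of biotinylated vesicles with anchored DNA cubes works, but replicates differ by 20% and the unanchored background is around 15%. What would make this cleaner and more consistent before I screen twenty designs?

I'd tackle the background first, since cubes sticking to beads and variable washing probably explain much of the scatter too. Run unanchored cubes with beads alone, then with vesicle-loaded beads, to see which surface is responsible.

1. If it's the beads, block for 30 minutes with 1 mg/mL BSA and 0.1 mg/mL salmon sperm DNA, provided your readout is label-specific.
2. If it's the vesicles, magnesium may be bridging DNA to the lipids. Try magnesium-free buffer with about 500 mM NaCl for cubes, vesicles and washes. This doesn't suit every system, so check that the cubes stay folded and the background falls. If they deteriorate, try more NaCl, then the least magnesium they tolerate.
3. Use master mixes, resuspend beads before every aliquot and do three identically timed, detergent-free washes. Move to fresh low-binding tubes for the last.
4. Include a fluorescent lipid and normalise DNA to recovered lipid.

Aim for about 5% background and 10% variation, then screen in triplicate with one reference design in every run.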